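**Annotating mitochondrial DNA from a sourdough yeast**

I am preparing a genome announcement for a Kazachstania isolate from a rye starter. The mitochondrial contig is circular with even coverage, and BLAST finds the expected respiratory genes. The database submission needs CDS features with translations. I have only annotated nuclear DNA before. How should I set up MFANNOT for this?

**Best answer**

Take your CDS positions from a table 4 run (`-g 4`), and generate the translations outside MFANNOT.

You will be tempted by table 3 because it is labeled "yeast mitochondrial." With that choice, however, MFANNOT treats AUA as a possible start. Upstream DNA is so rich in A and T that an in-frame AUA often precedes the real AUG, and you would deposit proteins with spurious leading residues. A validator looking for internal stops would not object.

Once you have the positions, infer your isolate's code with Codetta or from conserved alignment columns. Translate the spliced CDSs with table 3 if CUN means threonine, or table 4 if it means leucine, and make the submission's table qualifier agree. Many yeasts apparently retain isoleucine at AUA despite reassigning CUN, which may call for a custom table. Inference is shaky for rarely used codons.

Before submitting, check for AUG starts that line up with curated homologs. Some Kazachstania also have genuine +1 frameshifts, so an apparently broken gene may need manual annotation.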